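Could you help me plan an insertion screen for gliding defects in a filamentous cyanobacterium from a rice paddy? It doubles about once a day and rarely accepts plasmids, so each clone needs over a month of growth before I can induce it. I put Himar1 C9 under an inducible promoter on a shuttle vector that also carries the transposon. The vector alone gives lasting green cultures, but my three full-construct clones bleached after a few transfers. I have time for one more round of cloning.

Most people would collect more C9 clones and induce them harder. That leaves the likely problem untouched, because even slight uninduced transposition can drain a culture over a month.

Spend your cloning round on a gentler enzyme. Make Himar1 E137K, leaving residue 131 as glutamine, and add a theophylline riboswitch downstream of your regulated promoter. Build Q131R-only and wild-type versions in parallel as backups. Support for this design comes from Chlamydia, so treat it as a starting point in your organism.

Carry the clones on antibiotic for at least the full expansion period, next to the empty vector and constructs bearing only the transposon or only the enzyme. Keep the most active version that stays healthy. If all complete constructs bleach while those controls thrive, cut translation further.

Next, compare each inducer with the pair, scale up and induce. Sequence an untreated portion too, and tally distinct chromosomal junctions, excluding plasmid reads. Check repeated sites across separate clones. Merge independent inductions until well-sequenced pools stop gaining sites, then screen for gliding.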